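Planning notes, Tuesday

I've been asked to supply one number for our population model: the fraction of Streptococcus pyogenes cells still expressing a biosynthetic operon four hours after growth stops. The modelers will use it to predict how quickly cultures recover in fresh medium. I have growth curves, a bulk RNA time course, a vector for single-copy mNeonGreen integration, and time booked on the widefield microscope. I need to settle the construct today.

That fraction depends on seeing cells before they fade. Untagged protein would linger and inflate it. My reflex is an ASV-ending ssrA tag, but here that leaves cells nearly invisible, so I could score active ones as off. I'll use LDD, which, although often considered stable, halves in roughly three hours and stays visible. Evidence for that is slim, so I'll check growing cells against a promoterless strain, then compare arrested cultures with and without a translation block. Silent cells should merely dim, so the blocked distribution will define "off."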